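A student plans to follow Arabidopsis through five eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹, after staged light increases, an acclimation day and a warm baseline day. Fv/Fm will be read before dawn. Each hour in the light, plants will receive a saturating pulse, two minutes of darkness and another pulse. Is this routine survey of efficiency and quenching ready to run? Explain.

Model answer: Sudden light shock might be confused with chilling, but the staged increases and warm baseline separate the two. A subtler issue is that the assay stimulates the very apparatus it reports on. Such assays can shift their own baseline if exposure is heavy enough. In cold, brightly lit Arabidopsis, measurement more often than hourly reportedly causes substantial inhibition despite the small photon dose, and long dark interruptions can add stress. Either could be mistaken for cold injury.

This plan has neither condition. Its readings are 60 minutes apart, a schedule that works for about a week in this species at this temperature, irradiance and day length. Its two-minute dark periods are brief while allowing most fast quenching to relax. The student should run it as written, with hourly measurements and two-minute relaxations.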